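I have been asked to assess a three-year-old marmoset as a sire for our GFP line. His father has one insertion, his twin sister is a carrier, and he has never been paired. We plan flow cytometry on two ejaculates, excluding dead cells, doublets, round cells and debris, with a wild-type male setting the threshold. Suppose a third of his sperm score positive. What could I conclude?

The usual objection would be autofluorescent rubbish, but our gates deal with that. What bothers me is that I would be inferring a gene from a protein that has had time to move. A durable marker can turn up where its source is missing. In cultured mouse inner ear, cisplatin can destroy a sensory cell's body and leave its hair bundle standing, so bundle counts include cells that are gone.

Could his sperm glow with no gene behind the glow? Marmoset twins swap blood stem cells before birth, and immune cells from his sister might deposit GFP on his sperm. That route is unproven and the evidence is thin, but a non-carrier can score about a third positive despite careful gating. I could not even conclude that he carries the transgene.

Before recommending him, I need PCR on sperm DNA, beside known positives and negatives. I also need PCR on skin fibroblasts, frozen, thawed and recultured for at least five days to deplete blood cells. If both are positive, I will predict transmission to half his offspring. If both are negative, I will expect none.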